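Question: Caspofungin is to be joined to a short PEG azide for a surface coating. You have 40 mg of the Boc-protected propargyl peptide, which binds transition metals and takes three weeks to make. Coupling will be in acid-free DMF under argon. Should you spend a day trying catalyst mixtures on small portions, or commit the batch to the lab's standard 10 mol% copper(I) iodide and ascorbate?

Model answer: Premature loss of Boc is not a concern, since there is no acid. The real issue is that a routine catalyst loading assumes that the substrate leaves the metal alone. One that binds it, and is present in excess, may leave almost none active. This peptide still offers copper a cluster of hydroxyls and amides, so the standard recipe could leave the whole batch unreacted and needing recovery.

Spend the day. Despite Boc protection, caspofungin can give no triazole without a ligand, probably owing to copper sequestration, and inconsistent results among labs make a direct check worthwhile. The lead trial should contain 2,2′-bipyridine. A sensible guess is 0.2 equivalents premixed with 0.2 of copper iodide, with 0.4 of ascorbate, 8 mM peptide and two equivalents of azide. Compare it with a ligand-free portion by LC-MS after two hours, warm to 60°C if needed, and scale up once product is confirmed.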